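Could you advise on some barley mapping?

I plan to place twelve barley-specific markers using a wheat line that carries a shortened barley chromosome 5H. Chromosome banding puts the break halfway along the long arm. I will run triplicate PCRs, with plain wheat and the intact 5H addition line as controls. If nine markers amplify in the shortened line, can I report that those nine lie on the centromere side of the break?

All nine calls would depend on one stock containing only what its label says. Laboratory lines often have properties unrelated to their purpose, and these get mistaken for findings. In nematodes, two copies of a transgene used to activate egg-laying neurons with light can disturb those neurons' development, for unknown reasons, and so could mimic a signalling defect.

Your line's hidden contribution would be extra DNA. Banding describes the shortened chromosome, whereas PCR searches the whole genome. If part of the lost end survives elsewhere, distal markers will look proximal in all three replicates, and both controls will behave perfectly.

I can only suspect this of your line, but wheat deletion 1AL6 does retain markers from well beyond its nominal break, possibly through translocation. For now, report the nine as unresolved. Score them on at least two independent 5H deletions, together with several known distal markers spread along the arm. Anything missing from a longer arm should be missing from every shorter one. If your line repeatedly breaks that order for several markers, drop its breakpoint and assign positions from the lines that agree.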